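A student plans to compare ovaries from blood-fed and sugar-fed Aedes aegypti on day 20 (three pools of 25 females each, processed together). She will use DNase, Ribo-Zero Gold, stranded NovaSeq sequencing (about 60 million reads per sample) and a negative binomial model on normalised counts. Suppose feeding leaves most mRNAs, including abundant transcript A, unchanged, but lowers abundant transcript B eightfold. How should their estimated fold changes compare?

A fold change compares the same transcript between conditions. Library preparation and read mapping do favour some sequences over others, but to create a false change, that bias would have to differ between blood-fed and sugar-fed samples. These samples are processed together by one method, so effects of length, GC content and mappability largely cancel in each ratio. Leftover ribosomal RNA mainly costs usable reads, and 60 million per sample leaves ample depth for two abundant transcripts.

The fall in B does give other transcripts a somewhat larger share of the reads. However, the usual normalisation for a negative binomial model, such as median-of-ratios or TMM, sets the scale from the bulk of genes. Most mRNAs are unchanged here, so it corrects that shift. With counts this high, variation among the three pools will be the main source of uncertainty.

Transcript A should therefore show a blood-fed to sugar-fed ratio near 1 (log2 fold change about 0), and transcript B a ratio near one-eighth (log2 fold change about −3).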